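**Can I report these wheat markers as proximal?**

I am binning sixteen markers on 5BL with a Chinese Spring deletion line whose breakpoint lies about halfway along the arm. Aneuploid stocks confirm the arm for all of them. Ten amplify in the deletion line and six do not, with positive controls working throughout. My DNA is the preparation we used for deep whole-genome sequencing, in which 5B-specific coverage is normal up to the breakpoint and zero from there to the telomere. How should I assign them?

**Best answer:** Report the ten as proximal to the breakpoint and the six as distal.

A band misleads when part of the supposedly deleted segment survives somewhere in the genome. That is the concern with 1AL6, which retains some distal markers and is why 1AL bins should come from 1AL3 and 1AL1, with losses checked for nesting.

Your sequencing already addresses this. Retained pieces would contribute reads wherever they had moved, and the same DNA shows none across the entire distal segment. The ordinary scoring rule applies, so go ahead with your assignments.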